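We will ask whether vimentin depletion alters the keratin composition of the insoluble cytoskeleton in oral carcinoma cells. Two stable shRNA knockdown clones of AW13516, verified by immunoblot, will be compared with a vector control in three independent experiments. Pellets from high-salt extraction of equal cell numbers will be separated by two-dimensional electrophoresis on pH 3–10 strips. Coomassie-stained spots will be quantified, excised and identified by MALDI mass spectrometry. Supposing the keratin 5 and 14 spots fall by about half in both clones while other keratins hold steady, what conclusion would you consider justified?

I start with the cells, where keratins 5 and 14 are mostly in filaments. Extraction discards the soluble pool, so a smaller pellet signal could mean less synthesis, faster turnover or greater solubility. That limits the explanation, but each would still change the insoluble cytoskeleton. Losing pellet or dissolving it incompletely in urea should affect the other keratins too, and they hold steady.

Next comes focusing. Basic keratin 5 can streak, and phosphorylation or cleavage could move either protein out of its usual spot. Half the protein would have to move, though, which should leave visible satellites or fragments. At staining, could lost vimentin masquerade as lost keratin 14? They run near each other, but normally resolve, MALDI should reveal such heavy contamination, and overlap cannot explain the distant keratin 5 spot. Two assembly partners falling together in both clones looks biological to me.

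I would conclude that vimentin knockdown is accompanied by a selective, roughly twofold reduction of keratins 5 and 14 in the insoluble cytoskeleton of AW13516 cells. Claiming lower expression would need whole-cell and supernatant immunoblots, and if the clones share one hairpin, rescue would secure the attribution to vimentin.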